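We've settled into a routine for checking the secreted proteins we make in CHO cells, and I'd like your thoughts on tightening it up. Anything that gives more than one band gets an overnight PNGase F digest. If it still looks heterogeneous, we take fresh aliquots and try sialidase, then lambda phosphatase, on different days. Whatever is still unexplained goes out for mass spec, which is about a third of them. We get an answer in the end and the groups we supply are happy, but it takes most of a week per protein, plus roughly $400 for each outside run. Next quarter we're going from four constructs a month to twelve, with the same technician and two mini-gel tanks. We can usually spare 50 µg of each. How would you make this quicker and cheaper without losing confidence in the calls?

I'd replace the sequence with one parallel digest panel, batching three constructs a week. That gives you most calls in a day.

Use six lanes per protein: mock-treated, PNGase F, PNGase F plus sialidase, those two plus O-glycosidase, all three plus lambda phosphatase, and untreated nonreduced. The combinations matter because a protein with two sources of heterogeneity never collapses with one enzyme. Phosphatase on a fresh aliquot can also miss a doublet that it would merge once the N-glycans are off, so judge it against the lane with all three glycosidases. Your routine also never removes O-glycans, which could explain a good share of the unresolved third. CHO O-glycans are mostly sialylated core 1, which O-glycosidase removes once sialidase has acted.

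Denature about 12 µg once, add NP-40 to 1%, and split it into 2 µg reactions. Give the glycosidases two to three hours at 37 °C. For the phosphatase tube, follow with lambda and manganese for 30 minutes at 30 °C. It goes last in case glycans shield the phosphate, so use Tris or HEPES throughout, keeping phosphate buffer and EDTA out. Three proteins, ladders and controls fit on two 15-well gels, leaving over 30 µg of each for follow-up. Leave a gap beside nonreduced lanes, as reductant diffuses.

For confidence, include fetuin with and without glycosidases, casein with and without phosphatase, and an enzymes-only lane. If enzyme bands overlap your product, blot for the tag. Before switching, run three or four previously solved proteins to confirm that the short digests give the same calls.

Agree the stopping rule beforehand: a single band near the predicted mass, with working controls, is finished. Send out only those with residual bands, an unexpected size, or a recipient who needs exact composition. Residual bands suggest clipping or incomplete processing, so ask for a batch price on deglycosylated intact mass, which is usually cheaper than peptide mapping.

At your present referral rate, twelve constructs would cost $1,600 a month, so halving it would save $800 before enzymes. If phosphatase rarely explains anything in the new panel, move it to follow-up testing. Don't decide that from your old negatives, since those samples still carried their glycans.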